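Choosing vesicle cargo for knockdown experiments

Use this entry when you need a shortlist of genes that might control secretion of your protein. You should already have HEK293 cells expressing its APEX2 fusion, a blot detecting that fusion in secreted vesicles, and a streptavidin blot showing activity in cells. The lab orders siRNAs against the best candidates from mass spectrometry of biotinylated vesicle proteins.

1. Harvest untreated medium, clear it, concentrate about tenfold and pellet with polymer. Vesicles exposed to reagents in the dish can remain undetectably labelled while cells label well, leaving you a shortlist of background.
2. Gently cover the unlysed pellet with 500 µM biotin-phenol for 30 minutes, add 1 mM H2O2 for one minute, and quench. This tags cargo while it is still enclosed.
3. Require a smear above a no-peroxide pellet, because this procedure has had limited testing.
4. Choose targets enriched over an unlabelled pellet's pulldown, since polymer also precipitates contaminants.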